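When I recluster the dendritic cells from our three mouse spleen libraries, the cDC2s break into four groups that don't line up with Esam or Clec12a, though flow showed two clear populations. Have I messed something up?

Probably not. My best bet is that the clustering is splitting on cell state or is simply too fine. Esam and Clec12a transcripts can also be too sparsely detected to reproduce your flow gates.

Colour the cDC2s by library, UMI count and cell cycle score, then read each group's top markers. I'd consider these causes, in order:

- Cell state may dominate. Look for proliferation (Mki67, Top2a), maturation (Ccr7), interferon response (Isg15) or digestion stress (Fos, Jun). Drop the offending programme from the variable genes, or regress its score.
- Groups without distinct markers suggest overclustering. Recompute variable genes and PCA on cDC2s alone, then try 10 to 20 PCs at resolution 0.2 to 0.4.
- Groups that follow library suggest batch effects. Check whether markers such as Cmss1, Cdk8, Gm42418 or Malat1 also shift in that library's other cell types. If so, they are probably technical, so drop them from the variable genes and recluster. Try Harmony if the split persists and the libraries are replicates.
- Low counts or mixed lineage markers suggest damaged cells or doublets, which you should remove before reclustering.

Then score signatures instead of single genes, using Esam, Dtx1 and Cd4 against Clec12a, Cx3cr1, Csf1r and Lyz2. Your four groups may well merge into the expected two.

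If they don't, map onto a published splenic DC reference. For a direct link to flow next time, add CITE-seq antibodies against ESAM and CLEC12A, or sort and hashtag the two populations.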